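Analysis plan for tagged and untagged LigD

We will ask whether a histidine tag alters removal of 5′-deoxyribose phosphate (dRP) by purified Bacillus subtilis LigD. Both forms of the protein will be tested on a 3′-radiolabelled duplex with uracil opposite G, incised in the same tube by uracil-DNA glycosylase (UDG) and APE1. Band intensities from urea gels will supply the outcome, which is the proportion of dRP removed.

On a UDG/APE1 gap, detectable dRP release by this enzyme depends on its filling the missing nucleotide. A buffer lacking metal and nucleotide, though sufficient for lyase chemistry, would therefore return a false negative, as would Mn²⁺ alone.

The primary analysis will use reactions containing 0.64 mM MnCl₂ and 10 µM dCTP, with 57 nM protein and 0.53 nM DNA, incubated at 30°C for 30 minutes. Samples will receive 100 mM fresh NaBH₄ on ice before separation.

Bands will be expressed as fractions of lane signal. We will sum unsealed dRP-free and full-length DNA, subtract the corresponding no-LigD sum to exclude background and uncut substrate, and divide by that control's dRP-bearing fraction. Incomplete release, around half to two-thirds, is anticipated for active protein.

Because this outcome also depends on synthesis, a lower value will not by itself be attributed to the lyase. Any difference will be followed up without nucleotide on a pre-filled nick, where UDG alone converts an extra, unpaired, 5′-phosphorylated deoxyuridine on the downstream strand into a dangling dRP.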